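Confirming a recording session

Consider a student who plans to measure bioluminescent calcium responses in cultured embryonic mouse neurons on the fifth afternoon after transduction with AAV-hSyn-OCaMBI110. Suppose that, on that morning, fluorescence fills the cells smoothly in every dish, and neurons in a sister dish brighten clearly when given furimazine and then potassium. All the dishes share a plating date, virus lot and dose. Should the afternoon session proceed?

It should. The usual reason to question a fifth-day recording is that overexpressed Orange CaMBI 110 forms fluorescent puncta, and cells containing them yield little bioluminescence and do not answer a stimulus. In embryonic mouse neurons given about 1.5 × 10¹² genome copies per 35 mm dish five days after plating, this is extensive by day 5. Experiments under those conditions are ordinarily planned around BRIC and diphenylterazine, or recorded on day 4.

That date is not a universal deadline, however. It serves to predict whether cells will be diffuse and responsive, and the student has direct evidence of both from the same batch on the same day. Whatever produces puncta in other cultures, discarding this one would waste working neurons. The session follows the normal course.

1. Photograph each field by fluorescence and select the cells before viewing any responses. Should an occasional punctate cell turn up, set it aside at this stage.
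2. Turn off the excitation light, add furimazine to 100 µM, and record the resting luminescence.
3. Depolarize with approximately 30 mM final potassium. For example, adding 0.5 mL of solution containing 105 mM potassium to a 1.5 mL bath containing 5 mM gives 30 mM. Include 100 µM furimazine in the addition to avoid diluting the substrate.
4. Subtract background and calculate each response as (peak − baseline) / baseline.
5. Report the viral dose, the time since transduction and the fraction of cells set aside, even if that fraction is zero.

The morning's observations apply to this batch on this day, and a later session would merit a fresh look. For the dishes in hand, the student should keep the sensor and record that afternoon as booked.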